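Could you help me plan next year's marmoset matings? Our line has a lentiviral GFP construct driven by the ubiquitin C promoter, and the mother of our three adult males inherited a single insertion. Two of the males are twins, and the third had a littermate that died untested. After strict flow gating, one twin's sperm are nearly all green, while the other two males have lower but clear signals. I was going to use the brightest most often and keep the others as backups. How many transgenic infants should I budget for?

Hold off on both the ranking and the budget, because your backups may not be carriers, and even the brightest male needs confirmation. Marmosets acquire blood stem cells from their littermates. A carrier's wild-type twin can show substantial sperm fluorescence, on the order of a third of cells, although PCR finds no transgene in his sperm. This is barely documented and lacks confirmation by breeding, so you cannot sort your males by any cutoff. Here is what I would do.

First, mark all three as unconfirmed. The dead littermate counts, since its cells can persist in the survivor.

Second, take skin and establish fibroblasts. Freeze, thaw and reculture them for a minimum of five days before transgene PCR with a host-gene control. This depletes the blood-derived cells that make blood and raw biopsies misleading.

Third, include a female who had a male littermate. If her treated culture still contains SRY, her brother's cells remain and you cannot yet trust the depletion.

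Fourth, test sperm DNA from all three against known positive and negative samples. This and the fibroblast result decide the matter. Keep males positive in both, and expect no transgenic infants from one negative in both. Immune cells in semen can contribute DNA, so resolve weak bands or disagreements with purified sperm.

Fifth, work out the budget. The expected fraction is 1 − 0.5^n, where n counts inherited, unlinked, hemizygous insertions. Any confirmed son in your line has one, so plan on half. Nearly uniform fluorescence does not improve those odds, because spermatids pass protein to their neighbours. Should you bring in a mosaic founder, his rate must come from test matings.

Sixth, genotype the infants with the same freeze and reculture procedure to see whether the forecast holds.

Seventh, check GFP in the tissue you intend to study. With your type of construct, many true carriers may have dark fibroblasts.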